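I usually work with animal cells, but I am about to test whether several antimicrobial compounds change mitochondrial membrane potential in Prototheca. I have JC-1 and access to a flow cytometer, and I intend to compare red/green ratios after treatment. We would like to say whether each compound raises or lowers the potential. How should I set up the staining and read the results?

Build the experiment around vehicle and CCCP tubes, included in every run. CCCP should dissipate the potential, yet in one P. wickerhamii strain under one protocol it can raise the JC-1 ratio. Your cells could behave either way, so comparing compounds with vehicle alone risks getting the mechanism backwards.

Before testing compounds, stain cells after vehicle or 5, 20 and 50 µM CCCP. Prepare dye-free samples too, and look at red and green individually as well as their ratio. You are looking for a clear fall with CCCP.

If there is none, put the same reagents on animal cells that you know respond normally. Failure in those points to the reagents or instrument. Failure only in Prototheca makes different loading or another probe worth a try, although neither is an established fix and each must pass an uncoupler control.

Use your usual interpretation when CCCP clearly lowers the ratio in that run and the treated cells are intact and free of compound fluorescence. Otherwise, do not reverse the scale. Report each shift with its control as at most a possible mitochondrial perturbation of unknown direction.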